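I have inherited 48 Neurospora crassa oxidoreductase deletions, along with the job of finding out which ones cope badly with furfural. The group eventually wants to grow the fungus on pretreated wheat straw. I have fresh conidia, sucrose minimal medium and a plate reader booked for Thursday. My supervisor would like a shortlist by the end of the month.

What would a normal curve on Thursday tell me? Probably just that germination and early biomass were fine. A deletion can match wild type in wells yet spread poorly on furfural agar. Nobody has established how often, so all 48 go on both.

First I'll calibrate each format with wild type at 0, 15, 30 and 60 mM, keeping a moderate and a strong dose, since a defect may surface at only one.

For agar I need equal spots, untreated controls and wild type, in three independent replicates. I'll track radii for days, because the top dose can stall even wild type for nearly two. I'll note the delay, fit the subsequent slope, and divide each mutant's treated/untreated rate ratio by wild type's. Below one suggests sensitivity.

From the wells I'll take added lag and 20-hour inhibition as separate numbers. Anything reproducibly worse than wild-type scatter, on any measure, stays. Then I'll count germination at four and six hours and complement each hit wherever it showed up. I must also recheck on straw, since carbon source shifts tolerance.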